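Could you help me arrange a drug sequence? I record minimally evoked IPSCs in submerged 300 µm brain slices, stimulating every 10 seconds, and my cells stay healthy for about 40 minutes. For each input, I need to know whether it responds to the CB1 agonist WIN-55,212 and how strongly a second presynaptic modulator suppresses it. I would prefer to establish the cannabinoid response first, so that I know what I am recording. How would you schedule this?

You can have that order if you keep the WIN exposure short and the perfusion fast. Waiting ten minutes or more for full suppression makes this lipophilic drug hard to remove, and an antagonist chase leaves the receptors occupied. A partial response is enough for sorting inputs.

1. Run the bath at 10-12 ml/min and about 32 °C, and collect five minutes of baseline.
2. Deliver 1 µM WIN for two minutes. Switch it off even if the IPSC is still shrinking.
3. Compare the mean during the dip, counting failures, with baseline windows of matching length. Sensitive inputs typically keep around 60% of their amplitude, but vary widely.
4. Rinse for roughly five minutes without a CB1 antagonist.
5. Start your modulator once the mean is stably within the baseline range. If it isn't, extend the rinse or reject the recording.

Reversibility has only limited support, so keep the stated timing and flow, and confirm recovery on your rig. If the two receptors might interact, add modulator-first controls, since a recovered IPSC doesn't prove that all the WIN has gone.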